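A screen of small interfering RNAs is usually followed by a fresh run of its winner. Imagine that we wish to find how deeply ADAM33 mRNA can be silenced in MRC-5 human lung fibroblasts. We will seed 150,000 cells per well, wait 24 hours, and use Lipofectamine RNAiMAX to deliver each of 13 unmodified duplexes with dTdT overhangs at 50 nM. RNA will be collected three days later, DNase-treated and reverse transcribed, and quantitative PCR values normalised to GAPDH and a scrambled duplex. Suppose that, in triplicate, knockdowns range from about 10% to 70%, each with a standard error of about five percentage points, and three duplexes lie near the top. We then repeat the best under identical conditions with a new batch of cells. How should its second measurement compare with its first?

Consider first what the materials do besides their intended jobs. Unmodified RNA is vulnerable to serum nucleases, and dTdT overhangs offer limited protection, so the format might cap knockdown. However, the lipid shields duplexes during delivery, and guides loaded into Argonaute ordinarily last for days. Any loss over three days should be modest and the same in both runs.

RNAiMAX and 50 nM duplex can also stress fibroblasts and shift ADAM33 or GAPDH. The scrambled control accounts for the shared effects, and sequence-specific ones should recur. A new batch may transfect a little differently, but in either direction if passage and confluence are similar.

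Choosing the best of 13 also favours a lucky reading. The 60-point spread dwarfs the five-point standard error, so the leaders really are good, and luck mainly decides the order of the top three. The best of three equal duplexes would be overestimated by roughly four points, and by less if they truly differ.

I'd expect the repeat to come out close to the first and probably a few points lower, at roughly 65%, with anything from about 55% to 75% unsurprising. That would confirm the hit, and the repeat is the better figure to quote. It wouldn't establish that this duplex beats the other two, or that 70% is the limit for silencing ADAM33.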